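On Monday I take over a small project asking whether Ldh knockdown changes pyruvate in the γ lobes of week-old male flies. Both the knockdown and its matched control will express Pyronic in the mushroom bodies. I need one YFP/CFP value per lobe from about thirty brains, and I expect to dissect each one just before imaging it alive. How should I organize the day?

One value per lobe, compared between genotypes, means I have no time course to capture. Pyronic still distinguishes genotypes in briefly cold-fixed mushroom bodies, so racing each living brain to the microscope is unnecessary. I will dissect in PBS, give both groups an identical 35 minutes in ice-cold 4% paraformaldehyde, and mount. After unmixing background and autofluorescence, I expect lower γ lobe YFP/CFP in the knockdown, meaning more pyruvate. I will prepare brains in the morning, image that afternoon, and write up a relative difference in fixed tissue.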